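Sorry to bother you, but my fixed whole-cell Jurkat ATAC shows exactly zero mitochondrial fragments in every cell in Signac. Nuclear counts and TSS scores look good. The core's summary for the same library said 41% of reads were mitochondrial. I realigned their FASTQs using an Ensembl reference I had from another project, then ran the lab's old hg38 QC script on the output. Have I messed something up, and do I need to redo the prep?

You don't need to redo the prep. This is almost certainly a naming mismatch: Ensembl calls the mitochondrial chromosome MT, while your hg38 script probably looks for chrM. The core's 41% shows that the reads exist.

- Run samtools idxstats on your BAM to confirm the name and read count.
- Check the first column of your fragments file for MT. If it's there, change the script to match and rerun QC.
- If MT appears only in the BAM, regenerate the fragments without filtering it out. If your reference lacks it altogether, realign or use the core's output.

Check your blacklist's chromosome names too, as that filter can fail just as silently. If you plan to call mitochondrial variants, use a NUMT-masked reference so that nuclear copies don't steal reads.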